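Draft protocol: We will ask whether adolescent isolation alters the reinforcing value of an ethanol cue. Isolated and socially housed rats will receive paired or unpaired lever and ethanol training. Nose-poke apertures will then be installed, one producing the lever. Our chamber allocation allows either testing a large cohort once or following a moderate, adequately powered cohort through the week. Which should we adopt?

Comments: The first option samples only the beginning of a newly required behaviour. If a preference has not yet developed, adding animals merely measures its absence more precisely. Both housing groups could score near zero, hiding a real effect of isolation.

Ethanol-cue preference can be restricted to some later sessions and to sign-trackers, which engage the lever during training. Aperture exploration is only a candidate explanation. Laboratories differ, and food cues commonly work on day one, so use the second option to check the timing.

1. Identify sign-trackers in each housing condition.
2. Run about four daily tests without ethanol, even after habituation, which cannot guarantee an early effect.
3. Subtract the unpaired active-minus-inactive difference from the paired one within each housing condition.
4. Model housing, pairing, aperture and session together, with planned, corrected comparisons that include sign-trackers versus other paired rats.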